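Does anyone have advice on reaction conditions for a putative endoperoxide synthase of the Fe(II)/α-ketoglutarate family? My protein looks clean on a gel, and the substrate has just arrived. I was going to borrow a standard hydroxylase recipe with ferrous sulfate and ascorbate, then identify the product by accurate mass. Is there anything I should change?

Omit the ferrous sulfate at first, because enzyme purified without chelators may already carry enough iron. Excess Fe(II) can rearrange an endoperoxide into an isomer that accurate mass cannot distinguish. Put 100 µM FeSO₄ in a parallel tube only, quench both without acid, and compare retention times. If iron swaps your peak for another of equal mass, pursue the unsupplemented product. Support for this explanation is thin, so test that product with Fe(II) and ascorbate alone. Inactive protein can be loaded with iron and desalted. If the tubes agree, supplementation is fine.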